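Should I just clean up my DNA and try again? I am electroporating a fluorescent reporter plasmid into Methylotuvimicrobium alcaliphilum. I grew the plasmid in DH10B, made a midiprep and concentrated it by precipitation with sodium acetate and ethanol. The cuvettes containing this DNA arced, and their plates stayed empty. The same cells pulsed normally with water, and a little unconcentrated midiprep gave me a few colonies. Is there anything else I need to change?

Yes, clean it up and repeat. Arcing that appears only with the concentrated DNA points to salt carried over from the precipitation.

With this species, empty plates do make me check where the plasmid was grown. DNA from E. coli lacking Dcm methylation, or both Dam and Dcm, can give no transformants, and then you need to remake it in another host. Yours came from DH10B, which is Dam⁺ Dcm⁺, so you can keep the preparation you have.

Desalt it on a cleanup column, or precipitate it again and wash the pellet twice with 70% ethanol. Take it up in water, measure the concentration and add only a small volume to the washed cells. Make sure the cuvette is dry outside and free of bubbles, then pulse at your existing settings. Include the unconcentrated DNA and a no-DNA control again.

Recover and plate as usual. Calculate efficiency as colonies / (micrograms of DNA × fraction plated), and confirm a few colonies by PCR.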